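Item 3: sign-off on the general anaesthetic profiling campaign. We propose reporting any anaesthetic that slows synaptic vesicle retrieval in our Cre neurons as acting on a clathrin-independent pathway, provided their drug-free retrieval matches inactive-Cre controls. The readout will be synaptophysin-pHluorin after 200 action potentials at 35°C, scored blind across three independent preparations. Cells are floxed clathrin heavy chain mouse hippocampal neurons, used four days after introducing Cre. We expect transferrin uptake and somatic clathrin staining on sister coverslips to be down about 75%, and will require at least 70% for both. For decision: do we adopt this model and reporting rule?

Cre removes the gene, but the heavy chain already made has to disappear by turnover, and these neurons are not diluting it by division. After four days, about a quarter is expected to remain in the soma. Some of the earlier protein will have travelled down axons and collected in boutons, where it can be reused through many rounds of coating and may turn over more slowly. Somatic staining doesn't see that pool, and transferrin uptake mainly reports on the soma and dendrites. Both could pass the 70% requirement while terminals retain enough clathrin to work, though results differ between labs on how much clathrin, if any, retrieval needs.

Normal drug-free retrieval cannot settle this. I would expect it if retrieval needed no clathrin, which is plausible at 35°C, but also if the remaining clathrin were sufficient. In the second case, an anaesthetic acting on clathrin-mediated retrieval would slow the signal and receive exactly the wrong label. Depletion might even make that pathway more vulnerable by removing its reserve. Blind scoring and three preparations protect against bias and chance, while inactive Cre controls for delivery, but none identifies the route.

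The reporter has its own journey. It reaches the surface, is taken back in, and goes dark only when its compartment acidifies. A drug that weakens the proton gradient would therefore slow the decay without slowing uptake. Reduced exocytosis would also change the load being retrieved, although that at least would show in the peak. Even a real uptake defect would leave the clathrin question open.

Could I simply wait longer after Cre? That should deepen the loss, but it may also compromise the neurons, and an extra week alone would not establish what is left at synapses.

I would not adopt the model and rule as proposed. First I would quantify clathrin in reporter-positive boutons at day four and later. If healthy terminals reach near-background levels with retrieval intact, I would use that age, calling hits clathrin-independent only when surface acid quenching confirms delayed internalisation. If substantial clathrin persists, I would report only slowed pHluorin recovery in partially depleted neurons.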